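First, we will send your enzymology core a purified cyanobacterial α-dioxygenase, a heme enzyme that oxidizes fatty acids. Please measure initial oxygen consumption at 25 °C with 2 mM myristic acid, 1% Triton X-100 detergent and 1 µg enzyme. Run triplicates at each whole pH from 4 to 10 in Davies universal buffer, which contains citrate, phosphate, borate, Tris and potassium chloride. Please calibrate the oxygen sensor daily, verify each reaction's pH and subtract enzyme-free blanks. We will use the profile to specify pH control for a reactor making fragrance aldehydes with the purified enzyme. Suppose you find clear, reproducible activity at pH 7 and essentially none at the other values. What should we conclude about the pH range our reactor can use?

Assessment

Activity at pH 7 with essentially none at 6 or 8 would be remarkably sharp. If catalysis needed one group protonated and another deprotonated, even with both pKa values at 7, about a quarter of the peak rate would remain one unit away. Cooperative unfolding could be steeper, but it would have to occur close to neutrality, so I suspect something else may be changing along with pH.

The measurement itself seems an unlikely culprit. Oxygen solubility barely depends on pH, the sensor is calibrated, each pH is verified, and blanks remove nonenzymatic consumption.

Substrate presentation could contribute. One percent Triton is about 16 mM, enough to disperse 2 mM myristic acid in micelles, where its apparent pKa rises toward neutrality. Less carboxylate would be available at pH 6, which might depress the acidic side. At pH 8, however, the fatty acid becomes more soluble, so poor availability does not readily explain both sides.

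The buffer has one recipe throughout, but its chemical species change. Between pH 7 and 8, the free amine form of Tris rises about sixfold, and borate anion rises nearly tenfold. Citrate and phosphate change charge on the acidic side, and ionic strength shifts with titration. A purified heme enzyme is directly exposed to all of these, and they could interfere with substrate binding, heme retention or stability. Enzyme-free blanks cannot reveal such inhibition, and triplicates would simply reproduce it. I cannot identify a responsible component from this profile.

I would conclude that the enzyme works at pH 7 in this mixture, while the reactor's usable range remains undetermined. There is a real risk that the assay medium makes the window look too narrow, though I am only moderately confident that it is wider. Before specifying tight control, repeat pH 6 to 9 in half-unit steps using overlapping single buffers at matched ionic strength, including the intended reactor buffer.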